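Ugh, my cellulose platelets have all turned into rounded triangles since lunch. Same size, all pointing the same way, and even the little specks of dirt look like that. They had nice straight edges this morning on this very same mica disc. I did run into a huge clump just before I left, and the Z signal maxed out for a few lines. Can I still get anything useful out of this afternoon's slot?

Very likely, yes. Your tip almost certainly chipped or picked up material when it hit that clump. When everything, including dirt, has the same shape and orientation, you are seeing the tip imaged by the sample. The platelets should be fine, and a new probe should have you running in about twenty minutes.

Save one bad image, withdraw and change the probe. Realign the laser, retune and engage gently at least 100 µm from the collision, using the optical view to avoid clumps. If you are in liquid, keep the disc wet and allow another ten to fifteen minutes for drift to settle. Start with a 1 to 2 µm scan at about 1 Hz, with the amplitude setpoint around 80 to 90% of the free amplitude if you are tapping. Straight edges and varied specks mean you are back in business.

If probes are scarce, spend five minutes trying to shed the debris by scanning bare mica or running a few gentle force curves. That sometimes clears contamination, but it won't repair a broken apex. Should the triangles survive a probe change, turn the disc by about 90 degrees, since real features turn with it and tip shapes don't. Changing the software scan angle won't distinguish them. If the tip is still responsible, try one from another box, and if the new tips keep fouling, rinse off the loose material or prepare a more dilute sample.

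With no spare at all, you can still get approximate thicknesses from isolated platelets wide enough to show a flat top with bare mica beside them, and note good areas for next time. Discard widths, outlines and roughness from everything since the collision. This morning's earlier images are unaffected.

For the rest of the slot, keep a small, recognisable speck as a tip check after any bump, and withdraw as soon as Z heads for its limit.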